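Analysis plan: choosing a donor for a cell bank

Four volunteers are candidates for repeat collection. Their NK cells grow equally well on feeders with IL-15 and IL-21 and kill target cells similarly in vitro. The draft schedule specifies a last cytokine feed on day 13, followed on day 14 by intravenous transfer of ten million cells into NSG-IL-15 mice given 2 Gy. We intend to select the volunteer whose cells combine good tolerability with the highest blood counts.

The day 13 feed will be cancelled. Freshly stimulated NK cells can cause acute, donor-dependent weight loss in irradiated hosts, so the draft could reject a good donor because of how the cells were prepared.

All four cultures will instead be grown to excess, washed on day 12 and held for two days in cytokine-free medium. IL-15 will be omitted too, since dropping only IL-21 is not known to suffice. This pause should improve tolerability while preserving engraftment. Before dosing, we will recount live cells and confirm against an unrested sample that CD69 has declined and CD16, NKp46, NKG2D and CD38 remain.

Conditioning will drop to 1.5 Gy, which this strain generally tolerates, on day 10.

The approach has little evidence behind it and has not worked uniformly across laboratories. A pilot will therefore compare each donor with irradiation-only mice, using baseline and daily weights, especially at 24–48 hours. Persistent cell-related loss will prompt a rest of up to four days for every culture, viability allowing. Only then will we rank donors by weekly human CD45-positive, CD56-positive counts.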